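Finding overproduced Hedgehog protein stuck in fly cells, a hasty reader blames its membrane anchor. Yet some of it may never have matured. Maturation uses up cholesterol, which these cells must import, and serum may provide too little. Extra cholesterol improves both processing and release.

Mouse B cells briefly deprived of serum seem poor at switching to IgE antibodies, despite continuous stimulation. They are missing serum's glucocorticoids, and recover when given one. Both cultures depend on something that a complex additive supplies in unmeasured amounts.

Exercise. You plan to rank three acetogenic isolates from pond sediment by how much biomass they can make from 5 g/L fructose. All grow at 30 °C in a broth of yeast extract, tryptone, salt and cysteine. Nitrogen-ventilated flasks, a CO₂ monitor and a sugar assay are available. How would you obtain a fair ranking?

Solution. Capacity is again being judged with minor needs left to chance, so an unmet need could pass for inability. Yeast extract and tryptone take the place of serum, and trace metals that of cholesterol or hormone. Cholesterol is the closer match, since metal is built into the product and demand rises with output. The isolate needing most metal could wrongly finish last.

Test iron first. The acetogen *Clostridium ljungdahlii* is iron-limited in such broth, making about 40% less biomass in twice the time, even though it consumes all its sugar. Whether your isolates share this problem must be checked.

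Using one preculture per isolate, add 0, 5, 10 and 20 µM iron(II), the last being 5.6 mg/L iron(II) sulfate heptahydrate. Look for a level CO₂ rate while fructose remains. If iron is responsible, increasing doses should postpone that plateau, and a second iron salt should do likewise. If not, try other nutrients before testing pH. Extend the doses if necessary, and rank the isolates in one common medium in which every culture's rate rises until its sugar is gone.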